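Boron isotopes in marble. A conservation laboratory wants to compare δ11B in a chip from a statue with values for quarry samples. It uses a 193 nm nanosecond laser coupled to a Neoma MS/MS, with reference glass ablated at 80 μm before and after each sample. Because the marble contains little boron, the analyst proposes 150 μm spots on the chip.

With this instrumentation, carbonate δ11B tends to rise when the sample beam is wider than the glass beam, opposite to the fall predicted from plasma loading. The statue could therefore be linked to the wrong quarry. Choose the diameter that the lowest-boron marble needs and use it on the glass too, within 10 μm, keeping fluence, repetition rate and mode identical. Match diameters even when ablation rates differ. Evidence is limited and the shift varies with material, so apply no general correction, and confirm accuracy on a known carbonate at the chosen size.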